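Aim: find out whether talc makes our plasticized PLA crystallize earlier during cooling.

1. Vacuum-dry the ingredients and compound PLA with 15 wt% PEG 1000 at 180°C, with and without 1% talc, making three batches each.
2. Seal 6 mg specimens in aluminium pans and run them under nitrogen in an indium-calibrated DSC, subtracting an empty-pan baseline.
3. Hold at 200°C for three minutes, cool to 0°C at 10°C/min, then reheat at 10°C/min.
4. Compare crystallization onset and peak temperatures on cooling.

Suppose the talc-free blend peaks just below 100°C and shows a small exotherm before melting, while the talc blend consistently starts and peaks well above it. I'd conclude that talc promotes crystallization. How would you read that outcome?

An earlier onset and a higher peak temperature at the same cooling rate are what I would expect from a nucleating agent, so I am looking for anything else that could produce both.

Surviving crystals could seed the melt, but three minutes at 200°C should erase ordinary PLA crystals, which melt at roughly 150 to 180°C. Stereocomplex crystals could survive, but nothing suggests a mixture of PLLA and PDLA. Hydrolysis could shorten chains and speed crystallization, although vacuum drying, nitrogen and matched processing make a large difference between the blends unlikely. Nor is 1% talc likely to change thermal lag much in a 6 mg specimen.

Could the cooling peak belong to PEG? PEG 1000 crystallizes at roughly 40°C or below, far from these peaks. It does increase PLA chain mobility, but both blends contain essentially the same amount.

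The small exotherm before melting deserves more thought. Such a feature usually marks the disordered alpha-prime form reorganizing into alpha. What can I infer from it about the cooling run? Very little, because it appears only after the specimen has been cooled and warmed again, and a little alpha-prime could have grown on the way back up. The peak just below 100°C does not identify the form either. That temperature suggests alpha-prime in neat PLA, but 15% PEG makes the chains more mobile and can shift alpha formation downward. I would leave the form unassigned.

Does your conclusion need that assignment? Work on these blends goes wrong when a heat of crystallization or melting is divided by the reference enthalpy of the wrong form, giving a false percent crystallinity. You are making no such calculation. Your comparison is of the temperatures at which crystallization starts and peaks, and those are read directly from the cooling trace whichever crystals grow. Nothing that happens during reheating can alter them.

I would go ahead as planned and accept your reading. With matched thermal histories and a consistent shift across three batches, I am confident that talc promotes crystallization of this blend at 10°C/min, most likely as a nucleating agent.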